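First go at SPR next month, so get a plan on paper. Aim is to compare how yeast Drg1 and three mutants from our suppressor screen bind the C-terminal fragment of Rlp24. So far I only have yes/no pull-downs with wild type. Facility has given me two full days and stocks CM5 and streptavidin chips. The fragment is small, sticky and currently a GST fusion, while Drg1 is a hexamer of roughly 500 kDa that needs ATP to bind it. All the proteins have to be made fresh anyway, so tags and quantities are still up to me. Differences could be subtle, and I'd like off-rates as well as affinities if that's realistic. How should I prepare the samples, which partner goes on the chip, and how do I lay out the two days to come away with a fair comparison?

Split the cells for all four Drg1 proteins before lysis. Purify half without nucleotide and half with 1 mM ADP throughout, including gel filtration. A mutant can look unable to bind when purified without ADP, while including it lowers wild-type yield and response. Briefly adding ATP won't erase that history.

I'd put Rlp24 on a streptavidin chip and flow Drg1, which gives a large signal and lets every variant see the same surface. Hexamers can grip several fragments, so expect apparent affinities and off-rates, useful for ranking.

Replace GST, which dimerises, with MBP plus a biotinylated AviTag, and make matching MBP alone for the reference. Aim for 1 to 2 mg of each Drg1, ideally from two independent preps per condition, freshly gel filtered. Quantify by Bradford, since ADP absorbs UV, and equalise final ADP across samples. Start with 25 mM HEPES pH 7.5, 150 mM potassium acetate, 5 mM magnesium acetate, 0.05% Tween 20 and 1 mM ATP in both samples and running buffer.

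On day one, capture roughly 10, 30 and 100 RU and use the lowest density that gives clean wild-type curves from both conditions. Try 5 to 400 nM hexamer at 50 µl/min, remembering that hexamers may dissociate when dilute. Test regeneration with nucleotide-free buffer plus EDTA, then 1 M NaCl. If neither works, use single-cycle kinetics on fresh, matched surfaces.

Overnight and on day two, run all eight samples at five concentrations in duplicate and shuffled order, with blanks, ten-minute dissociations and wild type first, midway and last. Compare mutants with identically purified wild type and report both conditions. Trust only differences exceeding the spread between repeats and preps. Use any spare time to try ATPγS, which limits turnover but could hide altered hydrolysis-driven release. Check it by pull-down beforehand and budget for the volume.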